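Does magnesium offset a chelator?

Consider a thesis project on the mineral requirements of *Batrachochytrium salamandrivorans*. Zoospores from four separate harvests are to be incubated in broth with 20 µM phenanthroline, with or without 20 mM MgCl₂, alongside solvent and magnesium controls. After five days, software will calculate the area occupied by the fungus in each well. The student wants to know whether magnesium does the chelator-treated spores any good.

A verdict of "no benefit" on day 5 would overlook what happens next. Magnesium, like zinc, gives no detectable rescue during this exposure, yet it partly restores growth once the cultures are in plain medium.

After the day-5 images, therefore, replace the broth in every well with plain medium in the same way, and image again to verify that spores remain. Repeat the imaging on day 9 with the same settings, checking that gains are developing sporangia. Compare combined and chelator-only wells at both times, allowing for harvest and multiple comparisons.

Flank the chosen dose with 4 and 100 µM phenanthroline. Expect the benefit only at 20 µM, because spores recover unaided from the lower dose and fail to recover by day 9 from the higher. The effect is known from one strain and does not extend to every chytrid, so the student must confirm it locally.

Raise the dose if both groups regrow equally, and lower it if neither does, before reporting no detectable benefit. If magnesium wells lead only on day 9, report improved recovery.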